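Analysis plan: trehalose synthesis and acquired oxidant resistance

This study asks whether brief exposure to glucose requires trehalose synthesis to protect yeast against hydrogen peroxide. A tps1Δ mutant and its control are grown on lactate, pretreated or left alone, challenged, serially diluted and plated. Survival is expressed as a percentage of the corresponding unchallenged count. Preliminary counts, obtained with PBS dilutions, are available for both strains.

The preliminary counts will not be used to declare trehalose dispensable. PBS alone can kill tps1Δ cells, probably osmotically. Writing d for the fraction that survives dilution, observed survival = true survival × d(stressed)/d(unstressed). Because injury and glucose may each alter d, normalization can leave enough bias to reverse the conclusion, even with close replicates.

Diluent validation will therefore come first. Each strain and treatment will be diluted into PBS, fresh medium and 1 M sorbitol, held for 20 minutes or the longest handling time, and plated. Recovery will be the count from each diluent divided by that from medium.

Unless PBS recovery is unaffected throughout, the experiment will be repeated using sorbitol, if validated, for all dilutions, quenches and washes. Strains will be prototrophic with matched markers, and peroxide will be titrated separately, with lower mutant doses.

The primary outcome will be survival with glucose divided by survival without it, within each strain at one dose. Earlier counts will not be rescaled, since no general correction factor is established.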